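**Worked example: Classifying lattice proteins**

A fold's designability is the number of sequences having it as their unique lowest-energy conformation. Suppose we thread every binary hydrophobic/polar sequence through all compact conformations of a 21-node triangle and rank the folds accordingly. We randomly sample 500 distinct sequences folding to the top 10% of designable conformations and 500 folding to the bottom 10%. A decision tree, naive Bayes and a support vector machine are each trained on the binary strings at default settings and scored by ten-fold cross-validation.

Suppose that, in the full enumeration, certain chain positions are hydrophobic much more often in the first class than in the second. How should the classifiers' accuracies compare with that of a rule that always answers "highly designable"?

Start with the baseline. The sample contains 500 sequences from each class, so always answering "highly designable" is correct exactly 50% of the time.

Next, consider what the classifiers can learn. Each chain position is one input feature, and some positions are hydrophobic much more often in one class. For illustration, if a position were hydrophobic in 70% of the first class and 30% of the second, a rule using that position alone would be 70% accurate. With 500 sequences per class, each frequency is estimated to within roughly two percentage points (one standard error), so such a difference would be easy to find. Naive Bayes uses these frequencies directly, a tree can split on the informative positions, and a support vector machine can give them large weights.

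Could the procedure separate any two sampled sets of binary strings, regardless of designability? A flexible classifier can fit accidental patterns in its training data, but cross-validation scores it on sequences withheld from training. Accidental patterns do not carry over to those sequences, so arbitrary labels would give about 50%, with a sampling error of roughly two percentage points. Moreover, the positional differences here exist in the full enumeration, so they cannot have been created by sampling or fitting. They will appear in the training and test folds alike.

The exact accuracies and the ranking of the methods depend on how large the differences are and how much independent information each position adds. The direction is nevertheless clear. **All three classifiers should score well above the constant rule's 50%**, because the hydrophobic/polar pattern carries real information about which class a sequence belongs to.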